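A signal that can move or linger may be found where the thing it stands for is missing. Citrus shoots grafted onto infected roots can contain bacterial DNA in their stems while their leaves test clean and their wood passes on no disease. The assay is probably detecting imported bacteria, including dead ones.

Likewise, when single immune cells are loaded into tiny cups that catch their secretions, antibody can float from one cell into another's cup. It stays there through washing, so an idle cell gets credit for its neighbour's work.

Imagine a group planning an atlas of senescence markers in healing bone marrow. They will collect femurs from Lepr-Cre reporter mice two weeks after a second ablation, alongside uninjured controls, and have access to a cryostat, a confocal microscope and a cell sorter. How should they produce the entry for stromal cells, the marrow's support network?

The tempting shortcut is to let the reporter define stroma. Yet it lingers like the bacterial DNA and reaches other cells like the antibody, although by descent, so no intercepting reagent will help. Repeated injury turns stromal cells into adipocytes that retain the reporter, and these carry most of the lineage's p16 and SA-β-gal. The atlas would file their signal under the wrong cell.

The group should work from sections, because sorting discards most mature adipocytes. Each senescence marker needs co-staining for perilipin and LepR, with z-stacks to establish which cell contains it. Adipocytes and perilipin-negative, LepR-positive stroma should get separate entries, each listing, per animal, cells per marrow area, the fraction positive, and that type's share of all positive cells.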